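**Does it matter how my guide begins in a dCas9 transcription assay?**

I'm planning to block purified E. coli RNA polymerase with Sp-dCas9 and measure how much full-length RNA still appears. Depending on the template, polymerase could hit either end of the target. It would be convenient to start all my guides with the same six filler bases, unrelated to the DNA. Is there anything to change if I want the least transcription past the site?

**Best answer:** Skip the filler. Although it leaves the targeting sequence unchanged, a six-nucleotide unpaired 5′ tail lets more polymerase past when it arrives at the PAM-distal end. Arrival at the PAM-proximal end is blocked almost completely, with or without that tail, so pick that direction wherever you have a choice.

Where you don't, start with an unpadded guide and expect something like 40% read-through, rising to about 70% if GreB is present. To do better, write the reverse complement of the guide's first six or seven nucleotides and put it on the 5′ end. Without GreB, this inverted repeat gets you to roughly 10%. It probably works by pairing with the displaced DNA strand across the open bubble.

Both extension effects are established for a single target in the purified E. coli system without GreB. For your own sites, run plain and repeat guides side by side in replicate single-round reactions. Match occupancy, timing and GreB, and include no-dCas9 and PAM-proximal controls. Then use the guide that leaves the least full-length RNA.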